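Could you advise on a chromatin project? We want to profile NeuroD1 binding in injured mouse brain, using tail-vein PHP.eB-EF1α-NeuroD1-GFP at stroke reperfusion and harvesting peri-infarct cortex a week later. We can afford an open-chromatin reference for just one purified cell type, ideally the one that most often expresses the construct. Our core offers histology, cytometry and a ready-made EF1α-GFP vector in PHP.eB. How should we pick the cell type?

Your choice rests on knowing where a biologically active gene will be expressed, and the handiest way to look uses a vector without it. That treats the payload as a passenger. Yet a payload that changes cell behaviour, including that of the cells it enters through, may change its own apparent distribution, and damaged tissue may respond differently from healthy tissue.

In your case, entry is through vessels affected by both the stroke and NeuroD1. The core's vector would show endothelium as about half of all labeled cells at a week, which could persuade you to buy an endothelial reference. NeuroD1-GFP mostly labels neurons by then, with endothelium at perhaps 1%. The mechanism hasn't been established, but you would be interpreting largely neuronal binding against vascular chromatin.

Make the choice with your real construct in stroke mice, because a reporter can point to the wrong cells despite having the same capsid and promoter. Inject a small group at your intended dose immediately after reperfusion. On day 7, co-stain NeuroD1 and GFP with NeuN, CD31, GFAP, Iba1 and Olig2, and count the peri-infarct cortex separately from the core. I expect neurons to lead, but the evidence is slim, so order the reference once you have counted the NeuroD1-positive cells in the region you will harvest.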